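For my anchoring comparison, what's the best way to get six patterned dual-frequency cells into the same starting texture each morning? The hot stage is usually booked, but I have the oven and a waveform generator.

Use the oven. Put all six on one metal plate, heat to about 10 °C above the clearing point for ten minutes, then cool at roughly 1 °C per minute through the transition with no field. Keep them dark, and check first that the seals and alignment tolerate that temperature.

Let them settle at room temperature for the same time each day, say 30 minutes, and photograph a fixed area of each against day one. Repeated heating can shift anchoring, so remeasure one cell as a drift check.

I'd use the generator only if the cells can't take heat. Sweep slowly down through the crossover frequency at about 8 Vrms, so director fluctuations break up lines, then hold below crossover and switch off. It can still leave pinned defects that would bias your comparison, so check each cell at zero field.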